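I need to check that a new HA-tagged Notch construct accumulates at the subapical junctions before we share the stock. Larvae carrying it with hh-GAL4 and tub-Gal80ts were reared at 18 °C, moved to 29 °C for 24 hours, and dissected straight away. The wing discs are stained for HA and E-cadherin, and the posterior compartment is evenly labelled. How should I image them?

The usual approach is a short stack through the junctions, whose flaw is that it misses protein deeper in the cell. That matters after a release of about two hours, when Notch can already be present in scattered single cells but still sits in perinuclear ER. Your larvae had 24 hours, ample time for expression to spread and junctional protein to build up. Go ahead with the standard apical stacks, take anterior cells as background, and look for an HA honeycomb at about the level of E-cadherin.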